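How much can something do while officially switched off? In neuronal tracing, a receptor meant only for genetically selected cells admits a tracer that then labels their inputs. Apparently, traces of receptor leaking in neighbouring cells admit it too, and those cells get counted as connections.

Similarly, an uninduced gene on a multicopy plasmid can supply enough enzyme to restore a bacterial mutant's polysaccharide production. The intended negative control shows full rescue. In both cases, a small remainder seems to meet a system that needs very little.

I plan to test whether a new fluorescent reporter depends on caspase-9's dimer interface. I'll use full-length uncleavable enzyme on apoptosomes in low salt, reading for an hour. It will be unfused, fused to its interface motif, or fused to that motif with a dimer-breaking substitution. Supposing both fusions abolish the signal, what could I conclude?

Very little, because I would be treating reduced function as absent function where it could be amplified. The substitution corresponds to the leaky switch, and the tether to the plasmid's many copies, keeping a feeble binder concentrated beside an intact site. The point-mutant tail can fully inhibit under these conditions, probably for that reason. Calling the result fusion damage could cost me a good reporter. Nor can I argue that this strongly dimerizing form would expel the tail, since it may bind the tail better as well.

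I need a scrambled tail, with composition and linker unchanged and contact residues displaced, tested at equal concentration in the same reaction. If it matches unfused enzyme, the native tail's block implicates the interface, though not which partner binds there. If it also inhibits, I'll try another scramble and the linker alone.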